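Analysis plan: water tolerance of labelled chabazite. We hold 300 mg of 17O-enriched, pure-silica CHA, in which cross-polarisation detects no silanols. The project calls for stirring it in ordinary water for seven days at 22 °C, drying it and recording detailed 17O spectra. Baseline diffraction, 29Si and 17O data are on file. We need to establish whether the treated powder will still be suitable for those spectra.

Measure label retention on a small portion before committing the batch. Water breaks and re-forms framework bonds even in hydrophobic, silanol-free zeolites, so unchanged diffraction and 29Si spectra cannot demonstrate retention. Reproduce the planned duration, stirring and drying, then compare mass-normalised, short-flip-angle 17O MAS intensities with untreated powder. Provisionally expect an exchanged fraction, f, approaching one half, although this is inferred from limited uptake data. The signal falls to 1 − f and the required scans rise by 1/(1 − f)², up to about fourfold. Keep the remainder dry meanwhile.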